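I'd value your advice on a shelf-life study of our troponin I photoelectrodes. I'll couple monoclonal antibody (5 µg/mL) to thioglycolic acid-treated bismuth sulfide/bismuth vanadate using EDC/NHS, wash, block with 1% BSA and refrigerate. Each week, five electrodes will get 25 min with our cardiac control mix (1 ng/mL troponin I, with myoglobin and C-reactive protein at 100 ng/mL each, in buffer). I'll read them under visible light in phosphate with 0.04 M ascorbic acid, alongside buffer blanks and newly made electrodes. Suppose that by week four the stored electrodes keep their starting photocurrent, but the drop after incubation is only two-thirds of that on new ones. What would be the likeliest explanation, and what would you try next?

Most likely the immobilised antibody has lost some binding activity, and I would next try better storage conditions. The unchanged starting photocurrent suggests that the semiconductor is intact, while the smaller drop points to less troponin being captured.

Could myoglobin or C-reactive protein explain it, given their 100-fold excess? They would have to produce at least a third of the drop on new electrodes and then stop sticking to stored ones. Neither resembles troponin, and each is about 100,000 times more dilute than the BSA that already blocked the surface. Both sets of electrodes also see the same mix, so I would set that aside.

Gradual unfolding of surface-bound antibody fits much better. I'd compare your present storage with electrodes dried under about 5% trehalose and sealed with desiccant, and others kept in sterile buffer with BSA, all at 4 °C in darkness. Run a short calibration at week four too, since the response is usually logarithmic, and two-thirds of the signal need not mean two-thirds of the activity.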